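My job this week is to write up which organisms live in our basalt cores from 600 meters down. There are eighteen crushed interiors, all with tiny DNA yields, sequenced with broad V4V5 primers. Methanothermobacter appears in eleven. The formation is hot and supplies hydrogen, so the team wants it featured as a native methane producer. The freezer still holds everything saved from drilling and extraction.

Ordinarily I would strike out published contaminant genera and accept whatever fits the geochemistry, but that barely tests an archaeon. Those lists reflect mostly bacterial research, and methanogens can be recovered from extractions containing no sample at all.

So the claim has to rest on our own controls. I will pull the drilling fluid, field blanks, and extraction blanks from the freezer, add no-template reactions, and sequence them regardless of band strength. Our V4V5 pair evidently detects this organism, so I will use it throughout.

Then I will line up unfiltered counts and prevalence for each variant, distinguishing even single-base differences. A match in extraction blanks would implicate the lab. A match confined to drilling fluid would suggest entry at the rig. Before accepting either explanation, I should see whether a strongly positive core could have spilled reads into that control.

Recurrence in rock with no control matches earns the words "probable resident," ideally backed by a separate extraction. Similar representation in controls means "possible contaminant." The organism may well be native, but I have not shown that yet.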